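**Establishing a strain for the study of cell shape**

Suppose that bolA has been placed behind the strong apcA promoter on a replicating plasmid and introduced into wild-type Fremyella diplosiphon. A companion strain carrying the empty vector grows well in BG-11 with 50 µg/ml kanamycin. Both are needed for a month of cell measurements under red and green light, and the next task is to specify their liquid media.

Start the overexpression strain at 3.5 µg/ml kanamycin, treat that as its probable ceiling, and keep a backup near 2 µg/ml. A strain making a dosage-sensitive protein from a plasmid may sustain only about a tenth of the empty-vector dose, so even 10 µg/ml can destroy every culture. Stronger selection probably favors more plasmid copies and hence lethal amounts of BolA, although this explanation is untested.

Judge the dose over several subcultures, because initial growth can overstate it about fourfold. At each transfer, pellet a sample. A blue or pink supernatant contains phycobiliproteins from lysed cells and calls for a lower dose.

Grow plasmid-free cells alongside. If they survive, use early passages and verify the plasmid often instead of adding kanamycin. Confirm elevated BolA by immunoblot against the empty-vector strain, and grow that control at the same low dose for all measurements.

These doses rest on limited observations. For another construct or host, test twofold dilutions from the empty-vector dose down to one thirty-second of it.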